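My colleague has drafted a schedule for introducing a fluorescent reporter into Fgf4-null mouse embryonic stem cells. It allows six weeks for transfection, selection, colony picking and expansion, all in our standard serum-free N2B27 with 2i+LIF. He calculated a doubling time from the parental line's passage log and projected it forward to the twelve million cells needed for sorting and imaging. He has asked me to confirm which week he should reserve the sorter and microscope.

Add 10% fetal bovine serum to the mutant's 2i+LIF from the first day, before choosing any dates. His schedule assumes parental growth for six weeks, yet Fgf4-null cells can become severely slow during that much serum-free culture. Having MEK already inhibited does not make the lines equivalent, and he could reach his booking with only a fraction of the cells required.

He should plate on fibronectin and leave the supplements at 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Once reporter clones are expanding, he should measure F, the ratio of harvested to seeded cells, since even with serum they may trail the parent. Starting from S cells, he needs ln(12,000,000/S)/ln(F) passages, rounded up. He can then book the instruments, allowing at least one serum-free day before measurements so that serum signals can subside.

The warning derives from a single laboratory's observations and supplies no dependable correction factor. He should keep a running plot of population doublings and revise the booking if it bends.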